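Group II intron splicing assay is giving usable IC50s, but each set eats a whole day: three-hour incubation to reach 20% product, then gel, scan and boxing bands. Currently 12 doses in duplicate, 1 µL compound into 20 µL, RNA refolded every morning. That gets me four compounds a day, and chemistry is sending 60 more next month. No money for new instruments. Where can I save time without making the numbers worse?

Your biggest saving is to stop running full curves on everything. You currently get about 96 lanes a day, so spend them selectively.

1. Triage all 60 at two concentrations, such as your potency cutoff and a tenth of it, in duplicate. That is 240 lanes, or about three days with controls.
2. Give the survivors eight threefold doses in singlicate, centred on the estimated IC50. That fits about ten compounds a day. Refit your old data this way first to check agreement within twofold, and repeat important compounds on another day.
3. Stagger two batches, preparing gels during incubation. Quench in formamide with EDTA in excess over magnesium, then freeze samples to run the next morning.
4. Prepare dilution plates ahead, use a multichannel, and save a band-box template that feeds a fraction-spliced calculation.
5. Keep refolding daily unless a stored batch matches fresh RNA, since misfolding could cost more time than it saves.

If your 1 µL is neat DMSO, the resulting 5% can slow some ribozyme assays. Your intron may be unaffected, so run one time course with and without it. If splicing is much faster without, lower the DMSO, stop at the same 20% product and recheck a known IC50.

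Otherwise, leave the incubation and 1 µL addition alone. Stopping earlier weakens the product band, while raising magnesium or temperature can shift IC50s. Keep vehicle and unspliced controls on each gel, and a reference inhibitor in each batch.

If a third survive triage, expect about seven working days including repeats, down from fifteen. If chemistry needs all 60 IC50s, skip triage and run eight-point curves in about six days, plus repeats.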